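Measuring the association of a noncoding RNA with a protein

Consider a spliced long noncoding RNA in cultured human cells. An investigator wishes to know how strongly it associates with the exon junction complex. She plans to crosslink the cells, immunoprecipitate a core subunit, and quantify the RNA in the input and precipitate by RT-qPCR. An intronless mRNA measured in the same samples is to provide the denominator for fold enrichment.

The denominator must itself be tested. Although the complex is deposited by splicing, its subunits eIF4A3 and Casc3 crosslink to the human intronless population above control levels, most likely through sparse occupancy. A reference enriched fourfold reduces a twelvefold enrichment to an apparent threefold. Laboratories do not all obtain the same result, and class behavior does not fix the value for one transcript.

Measure the target and two or three intronless candidates in input, specific IP and matched control IP, using three biological replicates. When product doubles each cycle, percent input equals 100 × f × 2^(Cq_input − Cq_IP), where f is the ratio of input volume to IP lysate volume. Report both recoveries, and divide specific by control.

Where a candidate matches its control, it is a suitable background for that protocol. Where it exceeds control, deplete the subunit. Falling recovery supports dependence on that protein, whereas unchanged recovery raises concern about the antibody. If recovery falls, retire the candidate as background and try the noncoding RNA's own control recovery first.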